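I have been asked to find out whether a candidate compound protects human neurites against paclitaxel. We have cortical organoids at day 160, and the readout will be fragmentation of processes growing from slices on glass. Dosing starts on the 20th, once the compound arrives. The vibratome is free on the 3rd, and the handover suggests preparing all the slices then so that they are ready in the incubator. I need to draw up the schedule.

I can't measure protection without neurites, and I won't have neurites unless the slices stick. Cutting on the 3rd and plating on the 15th means twelve days afloat, when even a few can spoil attachment. I could reach dosing day with empty wells. The booking I need is the 15th, with cutting and plating in one sitting.

The cores may deteriorate while I wait. I can accept that, since dead centres usually fall away and leave rings that attach and sprout.

Until the 15th, I'll keep the organoids whole, earmarking the smaller ones and some spares. If we want a viral reporter, it goes onto intact organoids on the 13th, 48 hours ahead.

On the 14th, I'll leave the glass in 0.1 mg/mL poly-D-lysine overnight. Next morning I'll rinse and dry it, coat for one hour at 37°C with equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV, and rinse with saline.

That same day I'll embed in 3% low-melt agarose and cut 250 µm sections in ice-cold buffered saline. They get just 1–3 hours in the incubator. Then I'll position those with healthy rims using a wide-bore tip and add medium gently.

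On the 17th, I'll refresh the medium and see whether they hold. If any lift, I'll check how long they waited before blaming the coating. Processes should appear by about the 19th. On the 20th, I'll distribute each organoid's attached slices among vehicle, paclitaxel, compound and combined treatment. I'll stain for neuronal and astrocyte markers at the end, since surviving glial processes could pass for protected neurites.

The timing advice is only qualitative, and I know of no exact limit. If the 15th is unavailable, I'd rather move cutting, plating and dosing together. Any holding period would first need checking against fresh slices from this batch.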